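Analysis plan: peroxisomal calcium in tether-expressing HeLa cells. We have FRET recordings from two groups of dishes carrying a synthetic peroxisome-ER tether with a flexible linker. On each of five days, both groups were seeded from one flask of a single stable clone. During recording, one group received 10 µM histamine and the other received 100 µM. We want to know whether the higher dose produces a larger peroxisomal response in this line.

The usual analysis compares responses at equal tether expression, which is flawed when linkers differ. A linker can alter targeting and peroxisome position, and native ACBD5 contacts can conceal differences between constructs. Such comparisons need localization matching and cells with ACBD5 both depleted and intact.

Here, both groups come from one flask of one clone, so they share their tether, its distribution and their native contacts before dosing. We will therefore proceed normally, averaging peak minus baseline by dose and day, and reporting the paired difference with its confidence interval.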